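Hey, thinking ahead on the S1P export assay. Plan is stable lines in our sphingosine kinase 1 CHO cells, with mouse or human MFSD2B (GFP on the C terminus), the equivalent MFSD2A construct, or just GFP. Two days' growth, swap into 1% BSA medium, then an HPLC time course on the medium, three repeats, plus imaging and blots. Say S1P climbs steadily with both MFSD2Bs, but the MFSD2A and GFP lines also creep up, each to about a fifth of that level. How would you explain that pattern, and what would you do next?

All four lines make abundant S1P and sit in albumin, which captures whatever reaches the outside. Some accumulation is therefore expected without MFSD2B, through endogenous transporters and a little cell damage. The agreement between MFSD2A and GFP suggests a shared background and shows that expressing a related membrane protein does not itself cause appreciable leakage.

Subtracting that background assumes that the lines have similar cell numbers, S1P supply and integrity, and separately selected stable lines can differ in each. To explain this pattern, however, both MFSD2B lines would need roughly five times the supply or leakage of both controls. Modest differences are likely, but a coincidence that large is not.

The GFP tag is another effect that need not cancel, since it could alter folding or surface delivery differently in each protein. An impaired MFSD2B would export less, so this would not plausibly create the fivefold increase seen with both orthologues. It matters mainly for ranking mouse against human, or for calling MFSD2A inactive. The planned imaging and blots address much of that concern by showing whether full-length proteins reach the plasma membrane in comparable amounts.

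The likeliest explanation is that mouse and human MFSD2B both export S1P above an endogenous CHO background, while MFSD2A adds no detectable export. About four fifths of the signal in the MFSD2B lines is then attributable to the transporter. The next step is to normalise the linear slopes to cell protein, subtract the GFP slope, and measure cellular S1P and LDH release in matching wells. Similar or lower cellular S1P in the MFSD2B lines, with equally low LDH, would confirm the reading. The assay can then be used to test mutations in conserved residues and dependence on ions or pH.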